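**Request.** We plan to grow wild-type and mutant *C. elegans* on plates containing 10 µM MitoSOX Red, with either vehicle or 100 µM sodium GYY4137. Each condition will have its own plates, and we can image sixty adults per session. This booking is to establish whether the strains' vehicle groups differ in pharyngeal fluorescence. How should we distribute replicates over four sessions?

**Reply.** Some of your plates combine a test compound with the probe, and a compound that weakens a probe can pass for one that changes physiology. At your concentrations, GYY4137 can quench MitoSOX, so faint worms from those plates would not demonstrate reduced superoxide.

To bias a comparison, however, the quenching must affect at least one of the groups compared. Yours uses only vehicle animals, whose dye never encounters the donor. Whatever happens on the other plates cannot change this answer.

Go ahead with your usual staining for this booking. Bring an independently synchronized batch to each session, and image thirty vehicle worms per strain in mixed order at fixed settings. Compare the strain means within each session, counting the four batches as your replicates.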